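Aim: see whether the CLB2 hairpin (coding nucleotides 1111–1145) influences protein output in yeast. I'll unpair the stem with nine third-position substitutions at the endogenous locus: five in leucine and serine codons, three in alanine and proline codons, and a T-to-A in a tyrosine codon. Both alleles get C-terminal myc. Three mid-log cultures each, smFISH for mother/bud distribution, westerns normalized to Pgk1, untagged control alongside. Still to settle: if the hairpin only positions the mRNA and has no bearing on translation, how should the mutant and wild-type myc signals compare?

The comparison depends on both alleles encoding the same protein, so I need to check that the substitutions really are silent. Third-position changes are always silent in alanine and proline codons, and can be in leucine and serine codons, provided TTA/TTG and AGT/AGC stay within their pairs. Synonymous changes might shift output modestly through codon usage, but the tyrosine change is far more serious. Tyrosine is encoded only by TAT and TAC, and a third-position T-to-A turns TAT into TAA, a stop codon.

Nucleotides 1111–1145 span codons 371–382, so translation will end there, over a hundred residues short of the normal C terminus and before the myc tag. The truncated Clb2 will be invisible on the blot. The premature stop may also trigger nonsense-mediated decay, lowering smFISH counts and confusing the localization result. Pgk1 normalization and replicate cultures can't correct any of this.

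I should leave that codon alone or use TAC, confirm that the redesigned stem is still predicted to unpair, and translate the whole mutant sequence before ordering it, keeping codon usage similar. With that repaired allele, a hairpin that only positions the mRNA should give roughly equal myc signals.

As currently designed, the wild type will show its normal Clb2-myc band and the mutant will show essentially none, resembling the untagged control, whether or not the hairpin affects translation.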